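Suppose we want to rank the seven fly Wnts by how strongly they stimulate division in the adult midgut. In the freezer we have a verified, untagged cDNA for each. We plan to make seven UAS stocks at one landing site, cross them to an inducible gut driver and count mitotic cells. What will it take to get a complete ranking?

It takes seven living stocks, so build all seven in one gypsy-insulated UAS backbone from the outset. With ordinary pUASTattB, you might recover only Wnt5 and WntD. The other five can kill before Gal4 is ever introduced, most likely through basal hsp70 transcription, and cooling, dilution or bigger injections may not save them. Insulators can, although support is thin. Experience also varies, since some laboratories get functional Wg lines with the ordinary vector. So test it yourselves: inject a harmless construct in parallel, and compare larval and pupal survival.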